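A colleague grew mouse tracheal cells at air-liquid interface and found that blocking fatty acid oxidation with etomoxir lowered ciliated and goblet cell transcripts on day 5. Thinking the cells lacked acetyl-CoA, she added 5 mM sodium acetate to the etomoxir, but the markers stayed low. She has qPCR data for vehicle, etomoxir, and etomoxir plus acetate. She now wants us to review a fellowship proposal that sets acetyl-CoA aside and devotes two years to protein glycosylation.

Test acetate by itself on differentiation before dropping acetyl-CoA from the proposal. At 5 mM, acetate or citrate can block airway differentiation even after pH adjustment, possibly through feedback on fatty acid oxidation. Her rescue could therefore fail despite delivering acetyl-CoA, and showing that the metabolite rose would settle nothing. Evidence for this suppression is thin, so she needs to check her own cells.

She should run vehicle, etomoxir, acetate, and the combination together in at least three independent cultures, matching pH and sodium. A day 0 sample will show normal marker induction.

Call the four mean log expression values V, I, S, and B, respectively, and read S first. The fraction rescued is (B − I)/(V − I), but even a perfect bypass should reach only about (S − I)/(V − I). A ceiling near zero makes the rescue uninformative. In that case, she should titrate acetate down, repeat at a dose that spares differentiation, and only then confirm replenishment. Such a dose may not exist.

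Her proposal also needs an experiment that restricts cytosolic acetyl-CoA while leaving oxidation intact. From the onset of differentiation, she should separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase, then score mature cells around day 10. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively.

Blocking this route can reduce ciliation, but labs' results differ. Because ACSS2 can compensate using acetate, she must confirm depletion, for example through histone acetylation. Before accepting a null, she should also try knocking down either target or inhibiting the lyase with BMS-303141.

Impaired differentiation in healthy cells would fit a cytosolic shortage. Normal differentiation despite depletion would argue against one and justify turning to glycosylation, although restoring glycosylation has not been shown to restore differentiation. Neither outcome tests the mitochondrial pool.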